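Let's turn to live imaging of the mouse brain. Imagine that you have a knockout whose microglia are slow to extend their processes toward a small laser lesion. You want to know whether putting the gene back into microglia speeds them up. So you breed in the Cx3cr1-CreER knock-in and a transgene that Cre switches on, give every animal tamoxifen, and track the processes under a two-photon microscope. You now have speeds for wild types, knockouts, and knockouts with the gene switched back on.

Before you compare them, ask what else you bred in. That CreER allele replaces a copy of Cx3cr1, which encodes a receptor microglia use to sense neurons. You have added a second mutation in the very cells you are timing. Carriers may look healthy, but that tells you little about its effect in your knockout.

If the allele slows the cells further, real rescue may only bring them back to knockout speed. If it speeds them up, you may credit a transgene that did nothing.

So image knockout littermates with one CreER copy and no rescue transgene, using the same reporter and tamoxifen schedule. Call their mean speed D, the restored animals' mean R, and the wild-type mean W. Rescue is R − D, with a confidence interval, and dividing by W − D gives the fraction recovered. A partial recovery may include undoing the driver's own harm.

Does this allele actually matter in your knockout? Compare D with the plain knockouts. Only close agreement, with a narrow interval, justifies using them as the baseline.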